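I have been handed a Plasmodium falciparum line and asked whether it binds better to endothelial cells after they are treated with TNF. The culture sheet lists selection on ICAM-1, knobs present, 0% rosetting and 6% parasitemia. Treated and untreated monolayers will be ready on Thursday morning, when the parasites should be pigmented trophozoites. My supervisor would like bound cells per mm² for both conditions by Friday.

My first question is whether mature infected cells can reach the monolayer. With rosetting lines, a short assay can read falsely negative, probably because attached red cells cover the parasite's adhesin, and purification only makes the infected cells aggregate. That is when I would consider settling unpurified rings overnight and washing by gravity, checking it against controls because laboratories have had mixed success.

This sheet says 0% rosetting. My trophozoites are already exposed, so an earlier start has no obstacle to overcome. I will run the ordinary one-hour assay on Thursday.

I will put the same suspension on replicate treated and untreated wells, incubate at 37°C, and include known binding and nonbinding lines. All wells will get our usual wash before fixation and Giemsa staining. I will choose at least ten field positions per well beforehand, then divide total bound infected cells by total area counted in mm². Provided the controls behave, Friday's report will give the difference between conditions, marked as preliminary until repeated with independent cultures.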